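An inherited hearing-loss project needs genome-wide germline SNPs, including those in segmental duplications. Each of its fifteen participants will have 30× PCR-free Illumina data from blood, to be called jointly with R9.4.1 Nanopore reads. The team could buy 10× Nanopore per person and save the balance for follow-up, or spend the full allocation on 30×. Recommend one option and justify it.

Model answer. The cheaper option assumes that a little of a noisy second measurement buys a little of the benefit. But noisy observations need numbers before signal can be told from error. Too few may merely muddy an already clear result, leaving it worse than with none.

At 10×, poorly supported Nanopore candidates would compete with reliable Illumina evidence across the genome, while any gains would be confined to a small part of it. The team could pay for extra false and missed variants.

I recommend 30×. Adding just 10× to this Illumina depth can make errors about three times as frequent, even with matched training, and indels take most of the damage. At 30× of each, expect a slight overall gain and SNP error in duplications to fall by over half. Genome-wide indels are still likely to be better from Illumina alone.

These thresholds are approximate, and laboratories disagree. Before ordering, downsample a truth genome unused in training to both designs, and confirm that 30× Nanopore improves on Illumina-only SNP calls, overall and within duplications.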